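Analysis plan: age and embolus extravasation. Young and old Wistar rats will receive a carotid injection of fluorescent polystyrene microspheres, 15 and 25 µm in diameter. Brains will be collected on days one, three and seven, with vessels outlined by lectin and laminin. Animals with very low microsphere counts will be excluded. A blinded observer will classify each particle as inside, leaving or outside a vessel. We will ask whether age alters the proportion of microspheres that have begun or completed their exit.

A particle's position can be scored only while the particle remains detectable. That becomes a problem with small fluorescent fibrin clots, which can vanish from rat brain sections within a day. The emboli here are polystyrene, which stays visible through day seven, so the planned collection days are appropriate and need no preliminary persistence test. For each animal, we will divide the number of microspheres leaving or outside by the total scored. We will compare this proportion between ages at each time point, with the rat as the unit of analysis.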